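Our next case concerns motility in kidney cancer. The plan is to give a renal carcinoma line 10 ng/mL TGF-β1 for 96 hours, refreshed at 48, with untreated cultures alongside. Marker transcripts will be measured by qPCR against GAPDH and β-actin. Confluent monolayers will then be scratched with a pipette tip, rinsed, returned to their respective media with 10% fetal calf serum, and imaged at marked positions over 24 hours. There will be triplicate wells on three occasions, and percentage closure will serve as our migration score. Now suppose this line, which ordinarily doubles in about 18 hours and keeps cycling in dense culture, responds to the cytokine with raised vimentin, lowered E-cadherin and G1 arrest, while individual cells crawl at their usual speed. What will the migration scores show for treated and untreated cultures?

Percentage closure measures how much bare plastic becomes covered. Cells can cover it by crawling, by spreading, or by dividing and feeding more cells into the advancing sheet. The score reports migration only if the other contributions are small or equal between groups.

Here division is neither. With an 18-hour doubling time, 10% serum and no arrest at confluence, the untreated population could grow roughly 2.5-fold during the 24 hours. Only cells reasonably near the wound contribute, but even a fraction of that growth supplies substantial extra area and keeps the sheet pressing into the gap. The treated cells are arrested in G1 and remain in TGF-β1, so they must cover the wound with the cells already present. Since crawling speed is unchanged, they have no gain in motility to offset this loss.

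Could something else compensate? Treated cells may be larger and flatter, and looser junctions may let some scatter into the gap. These effects could narrow the difference, but they would have to match a day of vigorous growth, which is unlikely at unchanged speed. Cell death need not be invoked, since the stated response is arrest, and any losses would only slow treated closure further.

The untreated cultures will therefore most likely have the higher migration score, with treated wounds staying more open despite raised vimentin and lowered E-cadherin. Taken at face value, this would wrongly suggest that TGF-β1 inhibits migration. The size of the gap depends on wound width, and it could be hidden at the endpoint if both wounds close completely. To measure motility, division should be blocked in both groups, for example with a titrated mitomycin C pretreatment confirmed by EdU labelling, and scratches made at comparable density. Closure should then be much more alike, and tracking individual cells should show equal speeds.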